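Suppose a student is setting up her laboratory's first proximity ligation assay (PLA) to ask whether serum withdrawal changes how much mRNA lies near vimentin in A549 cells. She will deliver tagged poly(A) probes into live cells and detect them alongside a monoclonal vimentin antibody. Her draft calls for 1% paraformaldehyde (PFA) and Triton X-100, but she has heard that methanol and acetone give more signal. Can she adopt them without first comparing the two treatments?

Yes. For live-probed poly(A)+ mRNA and vimentin in A549 cells, methanol followed by acetone gives more puncta per probe volume than 1% PFA followed by Triton. Making the PFA in the microtubule-stabilizing buffer BRB80 does not close the gap. Probe volume and vimentin immunofluorescence are similar either way, so only the PLA readout reveals the difference. The size of the gain may vary with her antibody, but the switch costs little and displaces no established protocol.

After probe delivery, the cells recover for 15 minutes in growth medium. They are then fixed in methanol for 10 minutes and permeabilized in acetone for 2 minutes, conventionally at −20 °C. Puncta are counted through whole-cell stacks and divided by probe volume. Untagged probes should give almost no signal, as should cells whose vimentin has been depolymerized with 6 mM acrylamide for 4 hours.

A larger count need not be a more faithful one, and the values serve as relative measures. She should adopt methanol and acetone now, treating fed and starved cells identically.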